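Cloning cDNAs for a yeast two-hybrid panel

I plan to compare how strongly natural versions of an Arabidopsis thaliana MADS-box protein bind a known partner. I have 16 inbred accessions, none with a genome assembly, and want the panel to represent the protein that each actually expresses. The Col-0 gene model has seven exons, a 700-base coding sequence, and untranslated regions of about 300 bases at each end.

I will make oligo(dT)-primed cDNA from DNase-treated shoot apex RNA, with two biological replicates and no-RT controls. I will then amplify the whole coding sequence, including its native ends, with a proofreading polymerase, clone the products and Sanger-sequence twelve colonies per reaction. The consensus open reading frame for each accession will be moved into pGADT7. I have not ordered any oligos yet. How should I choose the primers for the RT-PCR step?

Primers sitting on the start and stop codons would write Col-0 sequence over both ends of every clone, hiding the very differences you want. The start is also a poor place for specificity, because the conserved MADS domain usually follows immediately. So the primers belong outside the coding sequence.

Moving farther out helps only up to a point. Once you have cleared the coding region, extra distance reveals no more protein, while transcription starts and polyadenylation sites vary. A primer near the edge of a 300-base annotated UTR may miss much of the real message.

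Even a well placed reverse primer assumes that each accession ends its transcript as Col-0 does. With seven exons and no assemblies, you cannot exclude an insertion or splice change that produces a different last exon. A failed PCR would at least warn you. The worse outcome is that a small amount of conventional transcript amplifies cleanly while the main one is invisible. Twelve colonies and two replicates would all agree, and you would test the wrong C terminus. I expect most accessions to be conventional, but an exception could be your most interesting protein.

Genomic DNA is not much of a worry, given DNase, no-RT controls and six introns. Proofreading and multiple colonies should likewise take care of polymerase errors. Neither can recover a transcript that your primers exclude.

Could the forward primer exclude one too? Without assemblies, you cannot rule out a duplicated gene or first exon, so even an inbred plant might express two coding sequences behind different 5′ UTRs. One primer could favor the rarer transcript in every replicate and still give a strong band. Its majority clone would then misrepresent the accession.

I would order two nonoverlapping forward primers in the 5′ UTR, one near the ATG and one farther upstream. Use them in separate reactions on all 16 accessions, even when the first works well, with a common reverse primer just beyond the stop codon to limit the effect of variable 3′ ends. Tally each reaction's clones separately, grouping them by coding and UTR sequence together.

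Move a sequence into pGADT7 when both primers support it and no alternative recurs. If they disagree, or a variant recurs with its own UTR, sequence the genomic locus, including the upstream region, to assign each transcript to a copy. Then include every confirmed protein form in the panel.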